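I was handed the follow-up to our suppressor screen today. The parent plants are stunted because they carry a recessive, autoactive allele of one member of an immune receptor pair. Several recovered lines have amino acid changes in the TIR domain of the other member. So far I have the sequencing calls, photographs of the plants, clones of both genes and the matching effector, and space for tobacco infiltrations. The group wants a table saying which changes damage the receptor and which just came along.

A damaged TIR domain can still produce cell death when the whole receptor is overexpressed with its partner. Nobody is sure whether abundance makes up for the defect or the intact complex simply signals differently. Either way, a dead patch from the pair cannot clear an allele, even with several triggers. I also need to see what the domain does alone.

My first job is to find a wild-type TIR fragment that kills reliably. Without one, this test is unavailable, and it says nothing about changes beyond the fragment's ends. Then I will make every substitution in both the GFP-tagged fragment and the complete receptor.

The fragments go into Nicotiana tabacum by themselves. Each leaf gets wild-type fragment and plain GFP as well, and I will score at about three days. The complete receptors get two mixtures, one with the autoactive partner and one with the wild-type partner plus effector. I must keep the wild-type partner out of the first, where it would damp the autoactivity.

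An absent protein also leaves a green patch, so I will harvest both formats for blots before anything collapses.

My rule for the table is that normal accumulation with reproducibly weaker death in either format means impaired. Failing both is most convincing. Failing only as a fragment gets entered as a TIR signaling defect undetected at full length. I will write "candidate passenger" only when both work.

Could the fragment be too strict? It could, since the supporting evidence is slim, so I will look for a neutral variant to run alongside. I will also cross the discordant lines and candidate passengers to a partner knockout and a double knockout. If the first cross gives stunted plants expressing defense genes and the second gives healthy ones, the receptor mutation is the suppressor.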